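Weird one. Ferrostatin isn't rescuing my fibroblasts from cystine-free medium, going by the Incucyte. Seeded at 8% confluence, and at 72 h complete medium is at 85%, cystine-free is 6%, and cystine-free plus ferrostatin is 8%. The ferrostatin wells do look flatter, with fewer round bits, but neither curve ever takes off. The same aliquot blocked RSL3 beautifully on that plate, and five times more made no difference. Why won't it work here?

Ferrostatin probably is working: your cells are surviving but can't grow. It stops lipid peroxidation, but doesn't replace the cysteine they need to make protein and glutathione. With RSL3 they still have cystine, so blocking death lets them carry on dividing. Without cystine, even perfect protection could leave them at the 8% you seeded, and confluence can barely distinguish that from 6%, especially as it counts dead cells too. Flatter cells, fewer round bits and no gain from a higher dose all fit.

The quickest check is to go through your existing images and follow individual cells. If they stay spread and keep moving with ferrostatin, but round up or burst without it, that's your rescue.

Next time, measure death directly. Seed at about 30 to 40%, let them attach overnight, and wash twice with warm PBS before switching medium. Avoid going much denser, since crowding suppresses ferroptosis. Include a dead-cell dye such as Cytotox Green or SYTOX Green and image every two to three hours. Compare complete medium, cystine-free, cystine-free with 1 to 2 µM ferrostatin, and cystine-free with 200 µM cystine added back. Permeabilise with Triton at the end for a total count, and use peak dead counts, because the signal from early deaths fades. The add-back should grow normally. If it doesn't, check the recipe, as cystine-free DMEM often lacks methionine and glutamine too.

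For the most convincing test, return some wells to complete medium at 24, 48 and 72 hours, keeping the ferrostatin on for the first day. Better regrowth from the protected wells shows that they were alive and arrested.

If little dies even without ferrostatin, serum may be supplying enough cystine for survival, so use dialysed serum throughout. If ferrostatin protects early but fails later, replenish it daily or try liproxstatin-1. Death that persists with both is probably another consequence of prolonged starvation, and a caspase inhibitor such as Q-VD-OPh would test for apoptosis.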